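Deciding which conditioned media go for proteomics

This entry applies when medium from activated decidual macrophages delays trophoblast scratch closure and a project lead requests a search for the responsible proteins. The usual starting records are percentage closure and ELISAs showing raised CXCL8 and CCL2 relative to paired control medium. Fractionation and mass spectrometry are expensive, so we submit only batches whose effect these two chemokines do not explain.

1. Never submit on the strength of one failed saturating antibody dose. Migration appears to require some CXCL8 and CCL2, so removing both entirely can mimic an undiscovered inhibitor.
2. Titrate each antibody and their combination in scratches, in steps no larger than twofold, starting across 0.125 to 2 µg/mL. The range that removes only the excess may be narrow.
3. Duplicate the series in control medium, and give both media antibody-free and IgG-matched isotype wells. These distinguish loss of needed signal from nonspecific effects.
4. Compute rescue as (treated with antibody − treated with isotype)/(control with isotype − treated with isotype). An antibody-slowed control would exaggerate recovery.
5. Hold back batches that approach full rescue at a dose sparing the control, even if higher doses fail. Confirm neighboring doses on independent preparations, and retitrate when chemokine levels change.
6. Where controls slow without any rescue, try lower and intermediate doses. Submit only if a deficit persists.
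7. Add graded recombinant chemokines to control medium before signing off, because the evidence that excess slows migration is still slight.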